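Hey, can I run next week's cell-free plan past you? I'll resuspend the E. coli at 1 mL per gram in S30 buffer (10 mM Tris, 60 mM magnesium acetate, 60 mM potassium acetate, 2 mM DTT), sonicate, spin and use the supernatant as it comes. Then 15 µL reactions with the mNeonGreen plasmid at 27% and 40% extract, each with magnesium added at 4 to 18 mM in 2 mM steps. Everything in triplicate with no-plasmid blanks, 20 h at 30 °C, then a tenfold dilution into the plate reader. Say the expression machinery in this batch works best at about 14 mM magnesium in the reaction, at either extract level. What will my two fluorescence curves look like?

The number that stands out is the 60 mM magnesium acetate, because without dialysis it follows the extract into every reaction. If the supernatant were still 60 mM, 27% extract would bring in about 16 mM and 40% would bring in 24 mM. Water from the cell pellet dilutes it, perhaps to roughly 35 mM, so more realistic contributions are about 9 and 14 mM, before counting the cells' own magnesium.

That is large beside a 14 mM optimum. Adding 4 to 18 mM gives totals of roughly 13 to 27 mM at 27% extract and 18 to 32 mM at 40%. Your first series therefore starts around the optimum at best, and the second starts beyond it. The blanks and final dilution won't correct for this, since excess magnesium reduces the amount of protein made.

Check whether the recipe has a typo, as standard S30 buffer uses 14 mM magnesium with 60 mM potassium. I'd use that or dialyse into it, then titrate from zero added magnesium and account for the carry-over at each extract level.

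As written, expect two mostly falling curves, with no peak at 14 mM added. The 27% curve should be highest around 4 to 6 mM and then decline. The 40% curve should fall from the first point, approach background sooner, and may well be dimmer despite containing more extract.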